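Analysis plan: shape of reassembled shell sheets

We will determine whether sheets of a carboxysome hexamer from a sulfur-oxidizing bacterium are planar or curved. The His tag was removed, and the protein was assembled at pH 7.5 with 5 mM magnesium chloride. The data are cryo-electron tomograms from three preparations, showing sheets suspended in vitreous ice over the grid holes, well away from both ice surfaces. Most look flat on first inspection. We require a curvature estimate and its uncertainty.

A thin protein sheet takes a shape that reflects both its own contacts and any surface it adheres to. In AFM on mica, an untagged protein may need magnesium and extra loading to adsorb, and the resulting direct contact can conceal curvature. That is the reason for retaining a flexible cationic tag in such experiments. These sheets, however, were frozen in suspension, touching neither a support nor an air-water interface. No surface was holding them flat, so we will analyse the existing untagged samples by standard surface fitting.

1. We will confirm the pixel size and tilt-series alignment for every tomogram, excluding poor reconstructions before assessing shape.

2. We will select all single sheets that can be traced clearly, regardless of apparent curvature, and record their widths and orientations. Overlapping sheets will be excluded.

3. We will mark points along the middle of each sheet's density, omitting regions obscured by the missing wedge.

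4. We will fit a plane and then a quadratic surface to each set of points. The quadratic fit will supply the two principal curvatures at the centre, each equal in magnitude to the reciprocal of a radius of curvature.

5. We will estimate tracing error by independently retracing a subset. For a sheet of width L and a smallest detectable centre-to-edge rise h, the curvature detection limit is approximately 8h/L².

6. We will check whether the estimates vary with orientation to the tilt axis, which could indicate reconstruction distortion.

7. We will summarize each preparation separately and report the variation among them, treating preparations as the independent replicates.

Sheets with no detectable bending will be reported as planar within the stated limit. That conclusion will apply to the purified hexamer in this buffer, since complete shells in cells contain other components.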